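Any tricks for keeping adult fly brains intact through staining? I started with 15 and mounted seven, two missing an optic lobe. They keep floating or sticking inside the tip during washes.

The biggest gain will come from leaving the brains in one dish and moving only the liquid, always under the dissecting scope.

1. Keep 0.3 to 0.5% Triton X-100 in every wash and antibody solution after fixation, since brains get sticky in plain PBS.
2. Strip off the tracheae and air sacs before fixing, because trapped air is the usual reason they float. Sink any remaining floaters with a drop of buffer from above.
3. Wash in a glass well dish over a black background. Let the brains settle for a minute, then draw off liquid with a gel-loading tip, leaving them covered. Expel it into a spare dish so you can rescue strays.
4. For unavoidable transfers, use a cut P200 tip rinsed in 1% BSA or blocking serum, and keep the brains near the opening.
5. Peel the eye cuticle away in small pieces without pulling on the optic lobes, as small tears give way later. Fix in fresh 4% paraformaldehyde for 20 to 30 minutes at room temperature, fully submerged.
6. Mount with a spacer, such as a reinforcement ring, so the coverslip cannot shear them.

If you still lose more than one or two, rinse the fixed brains in detergent-free PBS, stick them to a poly-L-lysine coverslip and move that between solutions. Dissect 20 next time while you practice.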